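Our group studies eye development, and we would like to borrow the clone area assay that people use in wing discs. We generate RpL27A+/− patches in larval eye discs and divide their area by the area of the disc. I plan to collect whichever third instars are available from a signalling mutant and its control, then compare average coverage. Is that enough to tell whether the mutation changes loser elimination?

Record sex before dissecting, and compare mutant with control within each sex and heat-shock batch. In the wing pouch, Minute coverage is substantially lower in males, even with autosomal FLP, while neutral clones show no gap. Unequal sex ratios can therefore imitate a genotype effect. That evidence comes from one laboratory and may not carry over to eyes, so check brothers against sisters from one vial without assuming a direction. Also score the fraction of border losers undergoing apoptosis. In wings it doesn't detectably differ between sexes, so less area need not mean more killing.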